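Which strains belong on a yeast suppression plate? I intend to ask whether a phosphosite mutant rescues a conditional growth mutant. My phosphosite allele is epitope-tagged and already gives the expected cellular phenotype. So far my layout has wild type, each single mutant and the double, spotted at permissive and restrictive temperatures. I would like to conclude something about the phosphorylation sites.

Add a double whose phosphosite allele carries only the substitutions, sequenced and in the same background. The expected phenotype doesn't clear your tag. Tagged and untagged net1-6cdk both block early Cdc14 release, yet the untagged allele suppresses mitotic exit mutants in W303 and a tagged one reportedly worsens some. Either the tag or a hidden strain difference could be responsible. Whether your gene does this is unknown, so spot both doubles beside the singles, including temperatures that would reveal worsening. Draw your conclusion from the untagged double.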